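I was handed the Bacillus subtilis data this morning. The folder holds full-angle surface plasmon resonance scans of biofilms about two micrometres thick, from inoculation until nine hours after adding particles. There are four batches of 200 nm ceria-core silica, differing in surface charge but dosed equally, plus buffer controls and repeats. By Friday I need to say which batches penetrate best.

My instinct is to sort by angle increase, but what moves the angle? Particles at the base raise it, and a loosening matrix lowers it. It can sink for eight hours or so whichever batch is present, and I only have nine.

I need something that responds to arrival sooner. These cores scatter light, so near the gold they should lift the floor of the dip. That floor, R, will be my readout.

I'll fit each minimum locally without rescaling, check that depth and angle were steady before injection, and compute ΔR = R(t) − R(injection), less the buffer change. The best batch should show the quickest, largest persistent rise, clear of the spread among repeats, even if its angle is still dropping.

Could the waveguide feature help? At two micrometres it may be too faint to follow and could disappear partway through, so I won't build on it.

This approach rests on little evidence, and restructuring could mimic arrival. I'll call Friday's order provisional and request confocal sections and a two-day run to look for a late angle rise.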